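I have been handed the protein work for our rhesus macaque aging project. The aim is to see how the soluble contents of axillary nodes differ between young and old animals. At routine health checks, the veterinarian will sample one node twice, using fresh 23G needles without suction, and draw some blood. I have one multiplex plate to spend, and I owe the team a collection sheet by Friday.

A needle filled this way holds only microliters, so a 1 mL flush dilutes everything about a hundredfold. That makes recovery my chief worry. I would instinctively choose the first pass for its cleanliness, but it tends to yield less and vary more, which could bury an age difference. My default will be pass two, flush one. Perhaps the first puncture loosens the tissue, though that is untested.

The sheet will specify four separate 1 mL flushes of ice-cold PBS per needle, five minutes at 400 g, and supernatants stored at −80°C. I will pool only cells, because later flushes would weaken the fluid.

What if my chosen tube is red? I will record that and keep it. I need the animal's own blood loaded into an identical needle, flushed with 1 mL, and handled identically. Then I can count proteins detected only in the aspirate, using one detection rule.

I am borrowing from scant human evidence, so I should first compare both passes on that count, abundance, and correlation among similarly aged animals.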